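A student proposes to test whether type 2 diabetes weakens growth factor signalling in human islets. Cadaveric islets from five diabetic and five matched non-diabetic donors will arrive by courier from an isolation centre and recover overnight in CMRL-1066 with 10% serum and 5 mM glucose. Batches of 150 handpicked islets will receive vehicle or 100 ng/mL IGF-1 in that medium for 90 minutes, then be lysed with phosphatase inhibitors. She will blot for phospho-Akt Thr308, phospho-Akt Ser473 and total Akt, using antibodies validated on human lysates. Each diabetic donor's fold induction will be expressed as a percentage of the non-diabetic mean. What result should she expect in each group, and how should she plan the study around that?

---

The natural expectation is a strong rise in phospho-Akt in non-diabetic islets and a blunted rise in diabetic ones. Since her analysis divides by the non-diabetic response, everything depends on that first rise actually occurring.

Detection is unlikely to be the obstacle, as the antibodies are validated, phosphatases are inhibited and 150 islets should suffice for a blot. The dose, about 13 nM, would normally activate the receptor well. Shipping stress could reduce responsiveness, although overnight recovery and handpicking address that in part.

The conditions of stimulation are more troubling. Her vehicle islets sit in 10% serum, which supplies growth factors, and they release their own insulin even at 5 mM glucose, with high local concentrations acting on the same pathway. Akt may therefore be substantially phosphorylated already. Serum also contains binding proteins that can sequester added IGF-1. Finally, Akt phosphorylation often peaks within minutes, so by 90 minutes feedback may have erased much of a small increment. Nothing in the design counters any of these.

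My prediction is therefore little or no induction in either group, perhaps one to one and a half fold with considerable donor scatter. I am moderately confident of this, as it rests on general signalling behaviour and these islets have not been tested. If controls average 1.2-fold, a completely unresponsive diabetic donor scores 83% of normal, which looks like preserved signalling. Subtracting the baseline first would instead leave a denominator close to noise. Neither calculation would answer her question, and a difference in basal phosphorylation could masquerade as a difference in responsiveness.

She should establish a reliable control response before using scarce diabetic tissue. On two or three non-diabetic preparations, she should compare her present protocol with a few hours in serum-free medium containing albumin, followed by fresh medium with or without IGF-1 for about 10 to 15 minutes. Only once induction is reproducible should she start the five-versus-five comparison, reporting each donor's basal and stimulated phospho-Akt relative to total Akt instead of a percentage of the control mean.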